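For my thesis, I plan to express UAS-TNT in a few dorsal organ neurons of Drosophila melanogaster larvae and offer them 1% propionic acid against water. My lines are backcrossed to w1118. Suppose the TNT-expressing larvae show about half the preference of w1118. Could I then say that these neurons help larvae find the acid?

A gap like that can come from silencing, but it can also appear in larvae with no driver-directed silencing at all. At 1% propionic acid, UAS-TNT controls can be less attracted than w1118 despite backcrossing. Switch to 5%, a workable dose for detecting silencing effects. Run active and inactive TNT, each with and without your driver, in the same sessions, and compare preferences by ANOVA with post-hoc tests. Claim a role at 5% only if the silenced group falls below both driverless active TNT and your driver with inactive TNT.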